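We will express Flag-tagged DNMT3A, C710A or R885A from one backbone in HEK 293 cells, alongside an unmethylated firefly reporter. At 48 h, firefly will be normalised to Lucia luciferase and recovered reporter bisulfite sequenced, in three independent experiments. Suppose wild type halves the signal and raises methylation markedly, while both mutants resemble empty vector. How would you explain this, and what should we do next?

Let's draw the chain we want to test: DNMT3A methylates the reporter, and methylation lowers transcription. C710A removes the catalytic cysteine, while R885A disrupts the interface needed for normal oligomerisation and activity. What else differs between our wells?

We can start with protein abundance and growth. If the mutants were scarcely expressed, they would resemble empty vector whatever their activity. But both would have to fall far short of wild type despite sharing its backbone and tag, which is unlikely for two separate substitutions, especially an active-site one. Growth differences would have to produce a twofold change that survives normalisation within 48 hours, and they would not readily explain the methylation we measure directly.

Now we look at the denominator. Lucia is secreted and accumulates in the medium, whereas firefly reflects more recent expression inside cells, so differences in cell health would not cancel perfectly. Again, it would take substantial toxicity specific to wild type to halve the ratio, and that should be visible in the wells. DNMT3A could also methylate the Lucia construct if it contains CpGs. That error would not cancel either, because only wild type would cause it, but lowering Lucia raises the ratio. We would then be underestimating repression, so it cannot account for the drop.

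Our best explanation is therefore that DNMT3A methylates the reporter de novo and represses it in a way that depends on its catalytic activity. Next, we should confirm comparable protein levels with an anti-Flag blot and inspect the raw firefly and Lucia values. Then we can test the causal link by methylating the reporter in vitro and transfecting it without DNMT3A, and by challenging a reporter with a CpG-free promoter and body with wild type. We expect the first to be repressed and the second to be largely resistant.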